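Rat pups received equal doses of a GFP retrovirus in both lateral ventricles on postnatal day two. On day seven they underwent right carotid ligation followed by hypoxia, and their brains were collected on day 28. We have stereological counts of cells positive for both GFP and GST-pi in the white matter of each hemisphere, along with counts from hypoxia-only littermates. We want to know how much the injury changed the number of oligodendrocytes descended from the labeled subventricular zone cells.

Write each hemisphere's count as N = F × y, where F is the number of founders infected and y is the average number of surviving oligodendrocytes each founder leaves in white matter. Dividing injured by contralateral gives

Ni/Nc = (Fi/Fc) × (yi/yc).

A conventional retrovirus marks only accessible cells dividing around the time of injection. When it is given a couple of days after hypoxia-ischemia, many such progenitors have probably just died. Fi/Fc can then be well below one, and a low count need not mean lower output per founder.

These pups, however, were injected five days before the insult. Both sides were healthy and equally dosed, so Fi/Fc is one apart from injection scatter, leaving

Ni/Nc = yi/yc.

The ordinary paired comparison therefore answers the question. Calculate the ratio for each pup, average the log ratios, and convert the mean and its confidence interval back to ratios. Use the hypoxia-only littermates to check the contralateral baseline. Report the result as the injury's net effect on that lineage's oligodendrocyte output, which includes survival, division, migration and differentiation.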